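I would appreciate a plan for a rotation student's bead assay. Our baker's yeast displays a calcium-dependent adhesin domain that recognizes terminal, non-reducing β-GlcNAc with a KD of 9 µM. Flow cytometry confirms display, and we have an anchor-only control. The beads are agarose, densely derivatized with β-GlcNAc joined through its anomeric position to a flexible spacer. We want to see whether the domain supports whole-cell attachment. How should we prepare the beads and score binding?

Your sugar is tethered through its anomeric position, so each residue is already presented as a non-reducing terminus on a spacer. End-specific lectins can miss on chitin beads, where long, packed chains leave few ends accessible, and partial chitinase digestion helps there. Your beads carry abundant exposed ligand, so simply wash them into binding medium containing 10 mM CaCl₂.

Have the student label each strain fluorescently and combine cells with beads at 3:1. Dilute 200 µL of this with 1 mL medium, invert and leave for two minutes. After another inversion, give the beads ten seconds to sink, or longer if this resin needs it, and remove the liquid. Wash that way once more.

Record attached/(attached + free) from roughly ten similar fields, noting that it describes only the cells left after washing. Yeast stuck only to each other do not count as attached. Plain agarose and competition with soluble GlcNAc will check specificity. If the adhesin strain does no better than the control, examine the domain's folding and activity next.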